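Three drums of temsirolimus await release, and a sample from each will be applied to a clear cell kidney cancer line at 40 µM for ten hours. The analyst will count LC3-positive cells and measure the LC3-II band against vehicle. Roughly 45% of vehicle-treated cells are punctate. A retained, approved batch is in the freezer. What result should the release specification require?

LC3-II forms at rate f and disappears at rate kL, so its level L settles at f/k. Doubling f while quadrupling k would halve the signal despite doubling flux. With this high baseline, requiring an increase could therefore reject active drums.

Run the retained batch at least three times first, and take the direction and limits from its ratios to vehicle, since no universal decrease is established. If it lowers LC3, require a matching fall and loss of phospho-S6. Chloroquine drives k towards zero, so also require that it prevents the fall.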